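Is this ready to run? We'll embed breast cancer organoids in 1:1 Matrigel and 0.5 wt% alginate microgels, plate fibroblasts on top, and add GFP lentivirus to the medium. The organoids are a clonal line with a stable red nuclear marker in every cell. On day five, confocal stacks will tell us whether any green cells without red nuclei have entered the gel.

Dosing one population above a blended gel raises the question of who else gets labeled, since mixtures can pass what their ingredients stop. This one lets lentivirus reach nearly 90% of such organoids, where pure Matrigel allows almost none. If green alone identified fibroblasts, you would see false invasion.

However, every tumor cell has a red nucleus and is excluded whether or not it turns green. A green cell without one must be a fibroblast, and it started on top. Expect green in the organoids, but it can't change your answer. Add the vector and score the stacks as planned.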